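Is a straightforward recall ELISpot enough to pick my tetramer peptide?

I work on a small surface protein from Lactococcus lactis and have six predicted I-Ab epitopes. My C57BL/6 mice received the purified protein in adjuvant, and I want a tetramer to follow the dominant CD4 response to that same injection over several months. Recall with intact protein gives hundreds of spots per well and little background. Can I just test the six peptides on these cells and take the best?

Yes, go ahead. This kind of screen becomes unreliable when mice are primed with whole bacteria. The response can then be divided among epitopes from a great many proteins, leaving a useful one near background. In that setting you would prime with candidate peptides and use killed bacteria for recall.

Your mice received one small purified protein. Its strong response should be concentrated on a few epitopes, so the dominant one ought to be easy to see. The cells were also primed through processing of the very antigen you intend to study.

Plate CD4 cells with irradiated naive splenocytes and test each peptide in replicate. Include intact protein, medium, an irrelevant peptide and ConA, and run cells from adjuvant-only mice in parallel. Subtract medium counts and choose the strongest reproducible response specific to immunized animals, preferring a peptide with one clear binding register.

If all six are weak beside intact protein, the prediction may have missed the main epitope, so try overlapping peptides across the protein. Finally, check that your tetramer stains CD44-high CD4 cells above controls, with little CD8 staining.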